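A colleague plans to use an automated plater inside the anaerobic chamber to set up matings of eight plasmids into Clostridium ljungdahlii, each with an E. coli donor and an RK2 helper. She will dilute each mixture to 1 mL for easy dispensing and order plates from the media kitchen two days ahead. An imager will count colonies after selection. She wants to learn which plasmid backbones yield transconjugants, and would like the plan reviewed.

Equal numbers of cells give fewer C. ljungdahlii transconjugants in helper-assisted matings when the agar is fresh, and also when the spreading volume is large. This plan incurs both losses, since two-day-old plates are still fresh. Transfer is already rare, so a usable backbone could give no colonies and be discarded. Skipping the dilution would help, but would leave the loss from fresh agar. She should order the plates about two weeks ahead, have them well dried and anaerobic, and set the instrument to spread about 100 µL of concentrated mixture on each.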